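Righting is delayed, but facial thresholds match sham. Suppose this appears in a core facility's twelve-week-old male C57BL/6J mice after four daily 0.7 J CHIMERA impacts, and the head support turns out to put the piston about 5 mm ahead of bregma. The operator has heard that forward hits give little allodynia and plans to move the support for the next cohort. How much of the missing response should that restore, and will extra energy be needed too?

Expect correct placement to restore the model's usual response, a drop in periorbital threshold of roughly 0.8 g six days after the last impact. These are the mice, device and schedule for which the site effect is established, and a 5 mm forward offset is enough to account for thresholds near sham. No extra energy is needed. The figure describes a group, so individual mice will vary.

Correct the setup as follows.

1. Reset the support using external landmarks so that the piston meets the midline over bregma. This is the change that matters most.

2. Ink the piston and inspect the mark on the head. Verify actual contact, since the position of the support alone does not show where the piston lands. Do not settle for moving partway, because the response at intermediate positions cannot be assumed.

3. Randomize a fresh cohort to impact or sham. Give one 0.7 J impact daily for four days under isoflurane, and give shams the same anesthesia.

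4. Record righting as a measure of loss of consciousness. Expect it to stay about the same after the correction, since both sites delay it by close to a minute. That is why matching energy, impact count and righting time can hide this fault.

5. Measure periorbital von Frey thresholds six days after the final impact, blind to group, and compare them with sham.

6. If thresholds remain unchanged despite verified bregma contact, check the delivered energy and then the assay.

Glial staining cannot confirm the repair, because it rises after impacts at either site, though more strongly at bregma. Also avoid reclassifying forward-hit mice as pain-free controls. They could have spontaneous pain, or threshold changes that are small or occur on other days.

Move the contact point to bregma, keep the energy at 0.7 J, and accept the repair when thresholds fall below sham.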